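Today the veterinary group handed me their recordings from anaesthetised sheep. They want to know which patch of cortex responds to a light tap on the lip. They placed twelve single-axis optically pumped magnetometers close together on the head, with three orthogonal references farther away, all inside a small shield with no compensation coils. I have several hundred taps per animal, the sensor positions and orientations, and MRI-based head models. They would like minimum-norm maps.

My first instinct is to regress out the references and leave the signal otherwise alone. But that shield could leave enough nearly uniform interference to pull the maximum away from its generator. First-order homogeneous field correction would remove it, along with perhaps half the sensor amplitude. I mustn't reject it because the traces shrink. What matters is whether the noise shrinks more, so I'll include it provisionally.

1. I'll notch out the mains, filter at 3–150 Hz if that suits this response, and drop bad channels before the correction can spread their noise.
2. I'll regress the three references out of each head channel.
3. I'll put the n unit orientations into an n × 3 matrix N and multiply the data by M = I − N pinv(N). Second order would take eight dimensions, which I can't spare.
4. I'll replace the lead field L with ML so the model accounts for the attenuation, then epoch, estimate covariances and invert at rank n − 3.
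5. I'll repeat everything without the correction, on identical channels and trials.

The deciding quantity is the signal-to-noise ratio, |peak mean − baseline mean| / baseline standard deviation, at sensors and sources. I'll fix the windows beforehand from the expected latency. The correction stays if this ratio improves across animals and the maximum sits plausibly in somatosensory cortex. I'll choose on half the trials and report on the rest.

I also need a map of lead field norms, so I don't trust a tidy-looking effect where the array barely sees anything.

Support for this approach comes from one human system, and it may not transfer to sheep. It could hurt if residual interference is weak, or if the sensors are nearly parallel and catch only one lobe. I'll calculate ‖Ml‖/‖l‖ for the target's lead field l and see whether it exceeds the fraction of baseline noise retained. If the group later wants a beamformer, I'll redo the comparison, since it may gain nothing.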